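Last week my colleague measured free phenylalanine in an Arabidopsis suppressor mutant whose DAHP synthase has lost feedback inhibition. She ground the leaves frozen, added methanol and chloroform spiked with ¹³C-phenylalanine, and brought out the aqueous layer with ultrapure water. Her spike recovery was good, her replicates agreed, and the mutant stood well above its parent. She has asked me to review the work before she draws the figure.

The work is tidy, but the mutant's value may be several times too high. Such plants can store large amounts of arogenate, and an unbuffered partition turns roughly half of it into phenylalanine. The parent has little, so the gap widens artificially. Her spike reveals only losses, and replicates will agree because each undergoes the same reaction.

I would ask her to repeat the extraction on ice. For every 175 µL of cleared extract, she should add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. This substitution matters most. The freeze-dried upper layer should then go into 80% methanol containing 1 mM NaOH.

She also needs zwitterionic HILIC separation, because arogenate breaks down in the instrument and gives a second, later peak at m/z 164.071 in negative mode. Only the peak matching her standard's retention time counts as phenylalanine.

Finally, she should carry a parallel aliquot through with water and no NaOH. If it shows more phenylalanine and less arogenate, her original preparation was creating phenylalanine.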